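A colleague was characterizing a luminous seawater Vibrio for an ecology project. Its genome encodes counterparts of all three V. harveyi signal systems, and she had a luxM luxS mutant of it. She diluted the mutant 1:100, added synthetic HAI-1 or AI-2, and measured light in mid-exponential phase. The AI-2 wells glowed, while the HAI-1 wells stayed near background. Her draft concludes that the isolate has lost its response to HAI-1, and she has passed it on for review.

The conclusion does not yet follow, because a working HAI-1 system can give this pattern. In freshly diluted V. harveyi luxM luxS cells, expect HAI-1 alone to give around a thousandth of the AI-2 light. Receptors lacking their signals keep phosphorylating the common relay, and even the occupied receptor is only partly inhibited, so LuxR stays low. I recommend the following revisions.

Most importantly, establish what the cells were exposed to at the reading. The mutant retains cqsA, but in V. harveyi CAI-1 accumulates mainly around stationary phase. Sample the isolate's culture fluid during growth and test it with signal-specific reporters. If CAI-1 is scarce early, the proper comparison is a luxS cqsA strain, which makes only HAI-1 and is dark. Bright overnight add-backs are a poor benchmark because they may involve two signals. Exoprotease and kinase measurements will not predict brightness either.

Next, give HAI-1 a partner. Confirm that the stock is D-HAI-1, since the L-isomer is essentially inactive, and cross it with AI-2 at zero and about 0.1–25 µM. In V. harveyi, AI-2 levels off above roughly 5 µM. The informative wells hold 0.1–0.25 µM AI-2, where 0.1 µM HAI-1 can double the light and more is unlikely to help. Run V. harveyi alongside to verify the stock.

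For each well, divide blank-corrected light by optical density to obtain R. The mixture is more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle). A reproducible boost would show that the isolate does sense HAI-1.

Finally, read the plate again late, and compare a triple synthase mutant with and without a CAI-1 source. This check matters because CAI-1's contribution is still an inference and results are mixed across labs even for V. harveyi. The isolate's own ratio must be measured. For now, the draft should say only that HAI-1 alone gave little light during exponential growth.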